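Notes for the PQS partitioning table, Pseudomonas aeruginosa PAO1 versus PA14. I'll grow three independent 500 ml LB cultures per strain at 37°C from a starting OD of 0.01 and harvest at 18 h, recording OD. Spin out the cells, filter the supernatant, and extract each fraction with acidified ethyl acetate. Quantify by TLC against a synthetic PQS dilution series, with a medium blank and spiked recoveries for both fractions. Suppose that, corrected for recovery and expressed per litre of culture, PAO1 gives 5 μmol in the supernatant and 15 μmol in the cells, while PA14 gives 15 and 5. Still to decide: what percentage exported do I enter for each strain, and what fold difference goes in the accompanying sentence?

Your TLC readout responds to fluorescence at the PQS position, so a co-migrating bacterial metabolite could add signal that the medium blank would miss. However, HHQ fluoresces much more weakly, and the usual phosphate-treated plates separate PQS well from the main pigments. Without PQS, you would expect little or no matching spot, as in a pqsA mutant extract. To create this contrast from equal partitioning, an interferent would have to supply most of the signal in opposite fractions of the two strains, which is unlikely.

Signal could also be hidden by poor extraction from cells or by quenching, but your spikes in both fractions address this, and any residual error is unlikely to approach threefold. Because both fractions are expressed per litre of culture, culture density cancels within each percentage.

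Each strain totals 20 μmol per litre, so enter 25% exported for PAO1 (5/20) and 75% for PA14 (15/20). Define exported as recovered in the filtered supernatant, including vesicle-associated PQS. Your sentence could read: "At 18 h, the proportion of PQS exported was threefold higher in PA14 than in PAO1 (75% versus 25%), while total PQS per litre was the same."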